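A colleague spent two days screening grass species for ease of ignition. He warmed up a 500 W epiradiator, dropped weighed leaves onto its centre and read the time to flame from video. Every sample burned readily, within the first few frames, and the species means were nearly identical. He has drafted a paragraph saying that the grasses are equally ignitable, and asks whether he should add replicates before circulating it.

The paragraph should wait, because these times cannot be separated from the act of dropping the leaves. Contact with the disc heats thin blades so fast that species which really differ can all light instantly. Additional replicates would hit the same limit.

He should repeat the screen with less heat reaching the sample. A sheet of 2-mm wire mesh, held about 1 cm above the disc, provides this. He should look for 370–400 °C with a thermocouple at the empty mesh, keep vertical airflow at 0.1 m/s, and load 0.2 g of leaves in 2-cm lengths. Delays should lengthen to a few seconds.

Evidence for these exact values is slight, so he should begin with his driest, finest leaves and his wettest, coarsest ones. The former must take clearly longer to light than to place, or the mesh needs raising. The latter must still flame, or it needs lowering. With the height fixed and delays spanning many frames, he can use the pilot variance to decide on replication.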